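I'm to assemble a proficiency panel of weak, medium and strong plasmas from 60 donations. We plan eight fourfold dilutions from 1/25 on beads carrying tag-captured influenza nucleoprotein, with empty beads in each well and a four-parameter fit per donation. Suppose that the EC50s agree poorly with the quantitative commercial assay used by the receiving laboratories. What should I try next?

Before repeating any pipetting, I should ask what that number keeps. Each midpoint is defined against the top of its own curve. A summary built that way is blind to overall size: shrink a response a hundredfold and its halfway point stays put. That's harmless only when everything rises to the same height.

My fits give each donation its own top. A dim plasma could therefore match a bright one in EC50, and I'd ship it labelled "strong". More replicates would just make the wrong label more precise.

In this kind of bead assay, plasmas can level off orders of magnitude apart, so a signal on the flat part can still reflect antibody level. Nobody has established why, and the evidence comes from one laboratory, so I need to see our own curves.

The next step is reanalysis. I'll overlay the curves without rescaling. If the plateaus are widely spread, I won't force a shared top. I'll subtract the empty-bead signal and take the area under each curve over the same log-dilution range. I'll also calculate log(antigen-bead signal / empty-bead signal) at 1/100. If lost height is the trouble, both should give better Spearman correlations with the commercial assay than EC50 does, and I'll choose the panel with whichever agrees best.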